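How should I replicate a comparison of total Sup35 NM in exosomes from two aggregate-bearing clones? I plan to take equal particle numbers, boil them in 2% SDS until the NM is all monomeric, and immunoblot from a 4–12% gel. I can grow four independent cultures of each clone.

Best answer. You are estimating a total from a mixture of forms, which reads low if some forms escape detection. A DNA test for livestock-associated Staphylococcus aureus CC398 undercounts in this way, because a Chinese animal lineage lacks its markers. With exosomes, semi-denaturing agarose gels can similarly overlook differences in small NM oligomers.

That problem requires different forms to reach the detector, however, and your boiling step leaves just one. A subunit gives the same signal whichever assembly it came from.

Use your ordinary blot, with four cultures per clone giving eight samples on one gel. Add a dilution series to keep measurements within the linear range, and compare monomer intensities using each culture as one replicate.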